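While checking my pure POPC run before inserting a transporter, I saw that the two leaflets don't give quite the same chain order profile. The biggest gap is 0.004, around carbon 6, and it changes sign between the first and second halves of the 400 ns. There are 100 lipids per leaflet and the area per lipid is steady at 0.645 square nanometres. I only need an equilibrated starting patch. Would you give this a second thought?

No, I would go ahead and use the patch. A gap of 0.004 is about 2% of the usual order parameter near carbon 6, which is roughly 0.2, and its change of sign is what you expect from finite sampling. A real imbalance would keep favouring the same leaflet. Your steady area of 0.645 square nanometres also agrees well with experiment for fluid POPC, and 400 ns is ample for a pure bilayer of this size.

Take a late frame with an area near the average, make the molecules whole, and keep the same force field and nonbonded settings. Check that the patch is wide enough for your transporter. Yours is about 8 nm across, and you want at least 3 nm or so of lipid between periodic images, so a protein wider than about 5 nm calls for a larger patch. Tiling the equilibrated one works well.

Leaflet balance deserves more attention at insertion. Transporters often have different cross sections on the two sides, so remove lipids according to the footprint in each leaflet, even if that leaves unequal numbers. Then minimise and release the protein restraints gradually over a few tens of nanoseconds with semi-isotropic pressure coupling, letting the lipids pack around it before production.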